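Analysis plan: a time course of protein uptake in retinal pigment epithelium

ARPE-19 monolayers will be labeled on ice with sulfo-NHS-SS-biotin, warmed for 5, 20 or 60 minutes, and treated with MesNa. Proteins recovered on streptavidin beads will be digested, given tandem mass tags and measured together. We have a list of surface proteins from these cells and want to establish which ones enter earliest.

Bead recovery alone cannot establish entry, because surface biotin that escapes MesNa is captured too. The earliest samples are most vulnerable, since little has entered by then.

We will first compare unstripped, never-warmed stripped, and warmed stripped cells by flow cytometry after fixation, permeabilization and fluorescent streptavidin staining. Relative to the unstripped total, the never-warmed signal gives the residual r, and the warmed signal minus that background gives uptake f. A nonreducing blot against diluted unstripped lysate will cross-check r. Both quantities vary too much to borrow from other labs.

The contaminating share is r(1 − f) / [f + r(1 − f)]. If both are 2%, about half the signal is background. If this share could alter our ranking, all samples will receive step 3 below. Cells will stay at 0–4 °C, with calcium and magnesium in the PBS.

1. Chill for 10 minutes. Strip three times, for 10–20 minutes each in darkness, with fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
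2. Rinse, quench with 5 mg/mL iodoacetamide in PBS for 10 minutes in darkness, and wash.
3. Block intact cells for 30 minutes with 25–50 µg/mL free streptavidin in PBS with 1% BSA.
4. Wash five times, since excess streptavidin would mask internal biotin at lysis.
5. Lyse in reductant-free RIPA for 20 minutes and clear at 18,000 × g for 10 minutes.
6. Dilute 1:4 in PBS with protease inhibitors, capture, wash with detergent and high salt, and elute with 150 mM MesNa in PBS with 0.1% Triton X-100.

An identically processed, never-warmed control will occupy its own channel. We will subtract its intensity from each peptide before forming ratios and flag proteins near background.

Support for blocking is limited, and experience differs between labs. We will therefore titrate until never-warmed cells stain like unlabeled cells while warmed cells retain their internal signal.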